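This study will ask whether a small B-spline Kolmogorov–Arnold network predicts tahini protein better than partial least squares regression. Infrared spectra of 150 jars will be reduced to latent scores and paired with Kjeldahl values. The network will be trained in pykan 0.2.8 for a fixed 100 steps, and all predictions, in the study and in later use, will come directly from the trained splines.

Ordinary seeding will be sufficient. Identical pykan reruns on tahini can diverge when a network is converted into a symbolic equation, which calls for repeated conversions and fidelity checks. Our predictions come from the unconverted network, and with a fixed number of training steps it reproduces from its seed. We will therefore record the seeds, set them before initialisation, and tune both models on the same cross-validation folds without within-seed repeats. We will then compare their prediction errors once on the held-out jars.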